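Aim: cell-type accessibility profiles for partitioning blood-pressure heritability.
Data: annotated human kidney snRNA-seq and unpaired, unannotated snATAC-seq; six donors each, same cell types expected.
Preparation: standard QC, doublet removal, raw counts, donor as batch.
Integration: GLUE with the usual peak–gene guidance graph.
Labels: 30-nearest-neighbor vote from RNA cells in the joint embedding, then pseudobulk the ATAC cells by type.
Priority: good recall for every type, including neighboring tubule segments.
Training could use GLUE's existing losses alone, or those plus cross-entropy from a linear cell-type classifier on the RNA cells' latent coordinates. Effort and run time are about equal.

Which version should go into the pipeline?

Each ATAC nucleus reaches a pseudobulk by passing through its own modality's encoder, landing among RNA cells and taking their majority label. Doublet removal and donor correction address two ways it could go astray, and with the same types expected in both datasets, it should have a correct destination. The main remaining danger is landing in a neighboring tubule segment. Its reads would then be lost from one profile and added to another, blurring the differences on which heritability partitioning depends.

A classifier looks helpful here because it would separate the RNA segments more cleanly. But its loss acts directly on the RNA encoder alone. The ATAC encoder receives no labels and must follow indirectly, through the graph-linked feature embeddings and adversarial alignment. Adjacent segments may be distinguished by a few transcripts whose accessibility differences are weak or sparsely sampled. Cross-entropy rewards widening those RNA boundaries whether or not the ATAC data can reproduce them.

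An ATAC nucleus from such a continuum could then fall in a gap between RNA clusters, or be pushed into the wrong cluster by the adversary, which matches distributions without knowing identities. The vote would label it regardless, and a small segment could lose many nuclei to a larger neighbor. Cleaner RNA clusters and high classifier accuracy would not reveal this, and there are no paired cells or ATAC annotations with which to measure recall directly.

Supervision might help if the modalities stayed tightly aligned, so this harm is a risk rather than a certainty. Still, the annotations already enter through the vote, which depends above all on the two modalities having matching local structure. Put GLUE with its existing losses alone into the pipeline.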